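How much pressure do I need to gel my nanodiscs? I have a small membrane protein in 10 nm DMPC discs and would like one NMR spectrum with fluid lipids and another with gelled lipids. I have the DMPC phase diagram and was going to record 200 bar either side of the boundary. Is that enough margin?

Probably not, since both samples could be mostly fluid. One embedded protein can delay gelation by 600–650 bar, much like 10 °C of warming.

Between 25 and 35 °C, estimate the midpoint as 60 × (T − 25) bar plus that offset. Its size, and even its sign, may differ for your protein, so take proton spectra of loaded and empty discs every 100 bar. Find the sigmoidal drop in acyl-chain intensity and bracket the loaded sample's transition. Even beyond it, simulations suggest that the two lipid shells nearest the protein remain disordered.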